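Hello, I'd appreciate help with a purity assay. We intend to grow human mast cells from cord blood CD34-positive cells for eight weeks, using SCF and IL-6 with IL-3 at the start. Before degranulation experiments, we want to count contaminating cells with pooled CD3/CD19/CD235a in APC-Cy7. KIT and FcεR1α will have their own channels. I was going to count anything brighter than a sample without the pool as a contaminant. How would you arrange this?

I would add one tube before rejecting any batch. In long-term mouse marrow cultures with IL-3, mast cells can bind antibodies nonspecifically and appear dimly lineage-positive. That is a risk for your human cells, though its size and the channel affected may differ. Your fluorescence-minus-one (FMO) sample cannot test for it, since the pool is missing.

Divide each batch into a full stain, the FMO and an isotype tube. In the last, retain KIT, FcεR1α and any viability dye, and exchange the pooled antibodies for controls with the same isotypes, fluorochrome and concentrations. Process all three together.

Overlay the controls, looking particularly at the FcεR1α-positive cells. Also stain fresh cord blood to make sure that real positives exceed whichever boundary you choose. Isotypes are imperfect stand-ins for stickiness, and a raised cutoff can hide weakly stained contaminants. Report lineage-negative cells with and without FcεR1α separately.

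If the controls coincide, keep your planned cutoff. If the isotype is brighter, count only cells above its dim population as contaminants.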